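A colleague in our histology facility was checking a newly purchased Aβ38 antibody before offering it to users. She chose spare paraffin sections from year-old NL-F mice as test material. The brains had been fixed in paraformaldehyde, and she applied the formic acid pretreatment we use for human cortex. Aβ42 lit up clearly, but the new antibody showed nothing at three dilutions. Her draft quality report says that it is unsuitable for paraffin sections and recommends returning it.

The rejection is premature, because this material is not a dependable positive control. In NL-F brain, Aβ38 can be undetectable after paraformaldehyde and formic acid yet visible after Bouin's fixation. Related mice show smeared Aβ38 and diffuse-looking plaques. Her good Aβ42 signal offers little reassurance, since that stain is largely insensitive to fixative. Success with human cortex does not transfer either, as human plaques tolerate the treatment.

She should repeat the assessment with fixative as the only variable.

1. Make Bouin's fluid from 15 parts saturated aqueous picric acid, 5 parts 37% formaldehyde and 1 part glacial acetic acid. Dry picric acid is explosive, so keep stocks wet and wipe up residues. Davidson's fluid is an alternative in NL-G-F mice but is unverified in NL-F.
2. Obtain a few plaque-bearing brains at scheduled collections. After saline perfusion, immediately put one half in Bouin's and the other in 4% paraformaldehyde. Allow one day, with about twenty volumes of fluid at room temperature.
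3. Give both halves an hour each in 70%, 80% and 90% ethanol, three absolute ethanol baths and three xylene baths. Embed and section at about 6 µm.
4. Dewax and expose to 98% formic acid for four minutes. Citrate autoclaving is not a reliable shortcut.
5. Double-label with the new antibody and anti-Aβ42, including a control without primary antibodies. On adjacent sections, run an N-terminal Aβ stain and, without acid, thioflavin S.
6. Photograph both halves with the same settings and compare Aβ38 signal and plaque borders.

Plaque labelling confined to the Bouin's half would implicate preparation. If both halves stay blank, she should try an established Aβ38 antibody alongside the new one before blaming the product. The fixation effect is known only qualitatively, so no particular gain in brightness should be required. Until then, her report should say that the negative result may be artefactual.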